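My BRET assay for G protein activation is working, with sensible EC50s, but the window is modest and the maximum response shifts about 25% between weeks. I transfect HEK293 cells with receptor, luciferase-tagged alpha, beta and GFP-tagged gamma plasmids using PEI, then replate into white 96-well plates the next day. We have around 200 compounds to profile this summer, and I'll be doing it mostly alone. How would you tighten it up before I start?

I would optimize the plasmid ratio once, then transfect one large batch and freeze it as assay-ready aliquots. With four plasmids, variable transfection is the likeliest source of your drift, and a single batch also saves a lot of work.

1. Improve the window first. Compare 1:1:1:1 receptor, alpha, beta and gamma with two- and fivefold less alpha, since unpaired donor dilutes the response. Try three receptor amounts too, keeping total DNA constant with empty vector. Choose the best separation of vehicle and full agonist, remembering that excess receptor makes partial agonists look full.

2. Make the batch from low-passage cells at about 70% confluence, with one DNA premix and one PEI lot. Harvest at 24 hours and freeze in 10% DMSO. Check a pilot against fresh cells before scaling up. At four compounds per plate in duplicate, you need about 50 plates per pass, or 150 for three independent runs.

3. Plate 30,000 to 50,000 cells per well on poly-D-lysine the day before reading, and assay in HBSS with 20 mM HEPES.

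4. Fix the temperature, DMSO concentration and timing. Dilute substrate fresh, and use one kinetic run to choose a read time on the plateau. If you use coelenterazine 400a, prepare plates one at a time because its signal fades quickly.

5. Put vehicle and a reference agonist curve on every plate, and report responses as a percentage of that maximum. This should absorb most remaining drift. Aim for a Z′ of at least 0.5, and log raw donor counts and basal ratios.

If frozen cells respond poorly, transfect weekly from the same premix. If the window stays small, try a single-plasmid sensor such as G-CASE, which delivers all three subunits together, or a TRUPATH combination if you aren't already using one. Fewer plasmids can help because even with a premix, some cells express the donor without the receptor or acceptor, adding light but no response, and more DNA may only add toxicity. This may matter less in efficiently transfected HEK293 cells, so compare sensors before making the large batch.

Should you expect many inactive compounds, screen at 10 µM first and run curves only on hits. Retest those without receptor to catch optical artifacts.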